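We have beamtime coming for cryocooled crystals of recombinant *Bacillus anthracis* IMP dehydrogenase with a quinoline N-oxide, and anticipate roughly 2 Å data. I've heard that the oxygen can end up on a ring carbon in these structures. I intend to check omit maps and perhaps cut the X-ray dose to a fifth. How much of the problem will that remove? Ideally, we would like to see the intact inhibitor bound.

The omit check protects you from building the wrong isomer whenever the oxygen is resolved, and in this enzyme the change is visible at about 2 Å. It cannot restore the intact inhibitor. I can't promise any particular benefit from a lower dose, because the beam is only one possible cause. Radiation drives similar rearrangements in other systems, but the isomer could also form earlier, for instance under light, and the protein might bind it selectively. Cutting the dose would not undo that.

Begin with the map, and set some crystals aside unexposed.

1. Take the waters out of the site and compute difference density before fitting the inhibitor. If a pipeline has already fitted it, compute a simulated-annealing omit map, since restraints make even the wrong isomer look neat.
2. Settle which way the ring faces from its shape and substituents, eliminating the flipped alternative.
3. Accept the N-oxide if the oxygen density joins the nitrogen. Read density 1.2–1.4 Å from a neighboring carbon as migration, and draw no conclusion from absent density.
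4. If migration seems likely, put each isomer through an identical refinement with its own dictionary, setting N–O to about 1.30 Å or the quinolone C=O to about 1.24 Å. Weigh local difference peaks, oxygen B-factors and hydrogen-bond partners. R-free cannot decide this.
5. If the oxygen has moved, leave its contacts out of your account of the N-oxide's potency. Wash the spare crystals and compare them with fresh stock by HPLC, because intact mass is the same for both isomers.

Any isomer found that way has formed without X-rays. Seeing only N-oxide points toward the beam, and your reduced-dose dataset then becomes the first thing to try, with its oxygen checked in the same way.

An ambiguous map means keeping the supplied compound and noting the doubt. Otherwise, at whatever dose you collect, deposit the species shown by the omit density and report it alongside the compound you added.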